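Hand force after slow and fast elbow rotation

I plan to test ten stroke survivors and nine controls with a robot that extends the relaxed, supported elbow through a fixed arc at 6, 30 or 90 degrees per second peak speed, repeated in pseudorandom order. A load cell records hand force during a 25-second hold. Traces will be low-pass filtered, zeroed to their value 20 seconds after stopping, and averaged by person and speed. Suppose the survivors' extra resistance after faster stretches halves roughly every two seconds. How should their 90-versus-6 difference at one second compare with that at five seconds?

The four seconds between the two readings span two half-lives, so the 90-versus-6 difference at one second should be about four times that at five seconds. A difference of 4 N, for example, would fall to about 1 N.

The zeroing could alter this if force at 20 seconds still depended on the preceding speed. Subtracting it would remove the same amount from both readings, shrinking the later one proportionally more and inflating the ratio. To matter, that remainder would have to be an appreciable fraction of the five-second difference.

With a two-second half-life, however, 20 seconds is nine and a half half-lives after the first reading. Only about 0.14% of the one-second difference remains, which is about 0.6% of the five-second difference. In the 4 N example, you would subtract roughly 0.006 N from each, changing the ratio from 4.00 to about 4.02. That is far smaller than ordinary trial-to-trial variation. Any steady force from holding the elbow at the final angle is common to all speeds, because the arc is fixed, and cancels in the comparison.

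The 20-second baseline is therefore sound for this decay, and the simple expectation holds. The survivors' speed difference should be roughly four times as large at one second as at five, a fall of about 75%.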